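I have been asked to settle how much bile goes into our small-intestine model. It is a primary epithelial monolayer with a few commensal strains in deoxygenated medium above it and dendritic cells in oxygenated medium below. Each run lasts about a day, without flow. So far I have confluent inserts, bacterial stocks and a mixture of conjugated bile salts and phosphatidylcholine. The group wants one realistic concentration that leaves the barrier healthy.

My first thought is to find a dose that sterile cells tolerate and add bacteria afterwards. But that assumes the harms add up. Under apical hypoxia, fasted-level bile alone can kill the epithelium, and commensals alone can overgrow and break it, while the two together leave it intact. A sterile screen could throw out the very dose I need, so I must choose it in the complete system.

1. I will include dendritic cells, the intended inoculum and final oxygen conditions from the first pilot.
2. I will run 0, 2, 4 and 8 mM bile salts, at 4:1 with phosphatidylcholine, each with and without bacteria. Sterile wells at 0 and 4 mM in air will isolate oxygen's effect.
3. I will use live/dead staining and Lucifer Yellow, because dead monolayers can look whole by brightfield or actin staining. Permeability is basal volume × basal concentration / (area × time × apical concentration).
4. I will measure basal cytokines and count each strain by viability qPCR. In damaged wells I will verify inoculation, since a failed inoculum leaves bile unopposed.
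5. I will compare combined wells with hypoxic wells lacking both additions, using margins from replicate variation. This comparison decides what passes. Bile-only and bacteria-only wells are allowed to fail.
6. I will take the passing dose nearest the fasted level of about 4 mM. Halving it untested could permit overgrowth. A declining strain matters only if we need it.

I should expect damage around 12 mM even with bacteria. If we need higher doses, I can try thickening the mucus by air–liquid interface culture with vasoactive intestinal peptide, then retitrate.

The evidence for this protection is narrow and its mechanism is unknown. I will repeat the grid for each donor and consortium, and for flow, longer runs or strongly deconjugating communities.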